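On a DNA fork just fifty base pairs long, an attached protein can roughly halve unwinding by the CMG helicase. This looks like a blocked motor, yet the inhibition disappears if the helicase is loaded first. The product requires loading as well as travel, and the protein probably interferes with loading.

A gel for detecting wall-digesting enzymes has its own unstated requirement. Cut material must leave the gel before a clear band shows. Weak enzymes can go unseen, probably because dense crosslinks retain the pieces, and less crosslinked walls can reveal them. In each assay, an accessory step decides whether real activity becomes visible.

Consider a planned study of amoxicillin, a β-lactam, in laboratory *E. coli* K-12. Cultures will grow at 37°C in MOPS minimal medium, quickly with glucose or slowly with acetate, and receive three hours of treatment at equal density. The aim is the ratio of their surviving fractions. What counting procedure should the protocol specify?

Survivors become countable only through an accessory step, regrowth, and making that step demanding will hide some of them. Recovery on rich agar would correspond to loading the helicase or releasing the wall fragments, although the mechanisms are unrelated. With ampicillin and urinary *E. coli*, such plating can miss about 98% of survivors from fast minimal-medium cultures and almost none from slow ones, probably because wall-damaged cells die on transfer. A related drug and strain may behave similarly, making acetate seem much more protective than it is. Regrowth cannot be moved ahead of treatment as loading can, so the remedy follows the gel in easing the extra step.

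Specify most probable number (MPN) counts in the treatment medium. Wash each culture, restore its volume with its own drug-free medium, and prepare at least three tenfold series extending to sterility. Incubate at 37°C through the lag and about 28 doublings, until no new wells grow. Read an MPN table and divide by the pretreatment MPN. Plate the same suspensions to test the suspicion: the MPN-to-colony ratio should be near one before treatment, and a rise afterward indicates missed survivors. If that ratio differs between glucose and acetate, calculate the effect from MPN.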